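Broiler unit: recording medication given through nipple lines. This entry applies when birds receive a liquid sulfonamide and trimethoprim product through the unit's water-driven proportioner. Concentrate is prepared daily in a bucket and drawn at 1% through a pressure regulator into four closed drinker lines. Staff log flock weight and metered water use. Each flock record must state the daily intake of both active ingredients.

1. Plan to assay both drugs at the nipples. The sulfonamide can arrive in full while nearly all the trimethoprim is lost, so the label's proportions cannot supply the second figure.
2. Multiply each target by 100 to obtain the concentrate strength, and test it in house water at house temperature for a day. Poor solubility signals risk, but an even appearance proves nothing about delivery.
3. Sample the bucket and several nipples before renewal and roughly 1, 4, 8 and 12 hours afterwards, because lines take time to fill.
4. Express results as fractions of target. One drug remaining low indicates selective loss, and bucket results help trace it.
5. Total mg/L × L/kg across the day's intervals, since both vary. Mark unmeasured drugs "not determined", noting that the nominal dose may greatly overstate intake.
6. Check daily for sediment, then flush and resample after treatment, as residues can persist for days.
7. If delivery is low, use weaker concentrate at a higher setting, or switch products, and reassay. Losses are poorly documented across equipment, so apply no fixed correction.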